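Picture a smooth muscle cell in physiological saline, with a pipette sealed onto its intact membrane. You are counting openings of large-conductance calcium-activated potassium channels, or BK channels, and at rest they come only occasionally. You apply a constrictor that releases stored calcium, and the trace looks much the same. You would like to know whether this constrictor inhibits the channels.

That trace cannot tell you. There was little activity to lose, and rising calcium stimulates BK channels, opposing any inhibition. So raise calcium yourself first. Add 1 µM ionomycin to a bath containing 1.8 mM calcium, wait for steady activity, and then apply the constrictor with ionomycin still present. Compare activity with that plateau. Now you have openings to suppress, and calcium should climb no further, which imaging can confirm. Why not remove calcium instead? The inhibitory pathway may need it, although that is an inference from the enzymes involved.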